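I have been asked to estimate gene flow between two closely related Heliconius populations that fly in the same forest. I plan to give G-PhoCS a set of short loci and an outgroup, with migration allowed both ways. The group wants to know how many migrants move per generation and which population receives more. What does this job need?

Above all, I need three runs with different seeds. In these butterflies, once effective migrants per generation (Nm) exceed about 1, runs on identical data disagree on amount and direction, so one posterior could mislead me. For each run I'll calculate Nm(A to B) = M(A to B) × θ(B) / 4, from the mutation-scaled migration rate and recipient population size, then do the reverse and compare. Above about 1, I'll name a direction only if the runs agree and matched simulations recover one-way flow without making symmetric flow look lopsided. Otherwise I'll report high gene flow, with precise amount and direction unresolved.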